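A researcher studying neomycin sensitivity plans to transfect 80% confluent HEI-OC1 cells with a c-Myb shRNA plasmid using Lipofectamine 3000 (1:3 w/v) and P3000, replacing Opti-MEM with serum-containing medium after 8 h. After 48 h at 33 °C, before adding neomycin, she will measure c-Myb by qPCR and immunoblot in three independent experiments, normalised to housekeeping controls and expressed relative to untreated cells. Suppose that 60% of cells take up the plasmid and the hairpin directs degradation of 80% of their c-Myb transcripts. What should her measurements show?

Her qPCR should show c-Myb mRNA at about 52% of the untreated level, and the immunoblot should show a band roughly half as strong.

Both assays average over the whole culture. The 40% of cells without plasmid keep all their transcripts, while the other 60% keep one fifth, giving 0.40 + (0.60 × 0.20) = 0.52. That corresponds to a delay of about one qPCR cycle after normalisation. Because c-Myb protein is short-lived, with a half-life of roughly an hour, 48 h is ample for it to follow the mRNA down, even at 33 °C.

Could the lipid or hairpin expression itself produce the fall? It would have to shift c-Myb substantially relative to the housekeeping controls, for example through marked toxicity or growth arrest. Nothing here suggests that, and the cells have well over a day to recover in serum. A non-targeting hairpin is the usual way to document specificity, but any procedural effect is likely to be small beside the targeted loss. Her three experiments should scatter around 50% knockdown.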